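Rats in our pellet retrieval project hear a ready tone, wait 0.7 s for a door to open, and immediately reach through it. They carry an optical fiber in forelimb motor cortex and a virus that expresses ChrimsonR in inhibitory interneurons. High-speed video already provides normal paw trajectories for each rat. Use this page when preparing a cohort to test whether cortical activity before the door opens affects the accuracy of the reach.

1. Program 10 Hz initially, with 2 ms, 635 nm pulses and 2 mW at the cable tip. Inhibition can far outlast opsin and GABA-A kinetics, so a customary 40 Hz train could suppress the reach itself and mimic a preparation deficit.

2. Place an optrode in awake rats matched for expression time. The starting values have only slender support, all from mice, and may not transfer.

3. Deliver about twenty 0.7 s trains at each of 5, 10, 20 and 40 Hz. Save 4 s beforehand and several seconds afterward, since residual inhibition shows only after the light ends.

4. Score suppressed units as 1 − (rate during train / rate at baseline). Inspect gaps between pulses, rebound and recovery time, which this score can hide.

5. Adopt the slowest train giving near silence, and require recovery to be short compared with a reach. This is what ties a deficit to the wait. If nothing qualifies, adjust power and pulse width, because fading the light may not help.

6. Recalibrate at any new site, because regions differ in the rate they need.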